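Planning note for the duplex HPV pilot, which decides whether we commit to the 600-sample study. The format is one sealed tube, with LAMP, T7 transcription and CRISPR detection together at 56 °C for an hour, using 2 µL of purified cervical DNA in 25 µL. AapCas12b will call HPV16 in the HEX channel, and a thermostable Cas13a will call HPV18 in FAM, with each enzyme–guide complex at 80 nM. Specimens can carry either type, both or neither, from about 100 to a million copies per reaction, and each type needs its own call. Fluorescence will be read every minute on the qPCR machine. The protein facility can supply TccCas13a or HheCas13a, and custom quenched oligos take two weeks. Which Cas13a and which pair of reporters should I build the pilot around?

A rise in FAM means that the RNA reporter has been cut, whichever enzyme cut it. The obvious design pairs TccCas13a, generally the stronger performer at this temperature, with the mixed-base RNA reporter it favors, and gives AapCas12b a DNA reporter. That yields independent calls only if each activated enzyme leaves the other's reporter alone.

Heat and contaminating RNase could both release FAM, but a short RNA should largely survive an hour at 56 °C, and purified DNA should carry little nuclease. Optical bleed between FAM and HEX is handled by ordinary dye calibration. Cas13a cutting the DNA reporter is also a minor concern, since its normal chemistry uses the ribose 2′ hydroxyl.

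The reverse reaction cannot be dismissed. The RuvC site of Cas12 enzymes prefers single-stranded DNA but can also cut RNA, at rates that depend on sequence. With LAMP supplying abundant activator, much of the 80 nM AapCas12b could be active for most of the hour, so even slow RNA cleavage might make an HPV16-only specimen look coinfected, although results differ between labs on whether such false signals arise in one tube. Reading every minute would not reliably resolve this, because inputs span four orders of magnitude and a late, shallow FAM curve could also be scarce HPV18 competing with abundant HPV16 for reagents.

The RNA reporter should therefore be the poorest available Cas12b substrate that the Cas13a still cuts well. Short poly(U) is the best candidate, since it omits the A and C residues likely to make RNA more vulnerable to Cas12. HheCas13a cuts poly(U) readily, whereas TccCas13a is poorly matched to it. The price may be a weaker signal, but LAMP followed by transcription should offset that, while more amplification cannot cure cross-cleavage.

Build the pilot around HheCas13a, with a quenched FAM poly(U) RNA reporter of five or six bases and a quenched HEX poly(T) DNA reporter of about eight. Confidence is moderate, as the cross-cleavage risk and the protection from poly(U) are inferred for this mixture. Before using specimens, run each type alone at a million copies to confirm that the other channel stays flat for the hour, and confirm that 100 copies of each remain detectable alongside a million of the other.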